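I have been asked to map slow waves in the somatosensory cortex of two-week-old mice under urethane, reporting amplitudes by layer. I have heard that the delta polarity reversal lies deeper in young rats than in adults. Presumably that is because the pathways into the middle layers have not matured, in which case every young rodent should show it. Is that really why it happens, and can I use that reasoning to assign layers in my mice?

Most people would start by borrowing a rat depth and shrinking it to fit a mouse. I need to separate the observation from its explanation before borrowing anything.

In rat hindlimb cortex under urethane, the adult reversal is sharp and lies near 400 µm, within layers II–III. At days 14–16 it is gradual and lies around 750–900 µm, within layers IV–V. Scaling the adult figure down for a pup thus moves it the wrong way.

The immediate cause is clear. Excitatory currents in the upper and middle layers hold the adult reversal near the surface, and blocking them sends it down to a pup-like depth. Those currents add little to juvenile delta waves. Why they add so little is less certain. Immature middle-layer pathways are the best bet, but I was treating that as settled, and the anaesthetic could simply silence those pathways more effectively in the young. Neither account guarantees that a mouse will behave like a rat.

So I need a profile of my own:

1. I will take two or three mice of the study age and record from the study area under the same anaesthesia.
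2. I will use a dye-coated linear probe reaching from the pia to the white matter, referenced to a wire in the neck.
3. I will plot the signed amplitude of the dominant delta waves along the probe and measure from the pia to the sign change.
4. I will section the brains, allow for shrinkage, and read off the layer at that point on the track.
5. Where the crossing is too faint to place, I will rely on the sections. The upper-layer gamma component, obtained by 20–80 Hz filtering and independent component analysis, keeps nearly the same profile across these ages in rats and might help here too.

I will book the calibration mice first and take my layer labels from their anatomy.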